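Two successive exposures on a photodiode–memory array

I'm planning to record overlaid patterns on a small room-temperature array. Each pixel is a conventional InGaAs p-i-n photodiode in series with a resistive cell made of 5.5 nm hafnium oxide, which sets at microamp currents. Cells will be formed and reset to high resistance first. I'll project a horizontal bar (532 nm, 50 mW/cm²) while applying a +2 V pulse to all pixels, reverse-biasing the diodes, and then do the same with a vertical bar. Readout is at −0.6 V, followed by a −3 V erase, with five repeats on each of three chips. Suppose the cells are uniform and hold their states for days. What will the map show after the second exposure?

Each memory cell experiences only what its diode lets through. During the first pulse, an illuminated diode supplies photocurrent, voltage builds across the oxide, and a filament forms. The light delivers 5 µW per 100 µm square, so even with the modest green response of InGaAs devices, pixels a few hundred micrometres across should supply roughly microamps. Much smaller pixels would need more light.

A dark cell receives the same pulse through a blocking diode. Could leakage set it anyway? That would require a dark current approaching microamps, whereas a small conventional InGaAs diode at room temperature and 2 V typically leaks nanoamps or less. The margin is roughly a hundredfold or more, so the diode takes most of the voltage. The pulse edge also passes a brief charging current, but this cannot supply the sustained current that normally grows a stable filament. Two pulses are unlikely to write a dark cell unless its diode is defective.

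During the wait, the cells set by the first bar retain their state. At the second pulse, those now in darkness receive only leakage, in the polarity that set them, so nothing erases them. Newly illuminated cells set as the first group did. Cells at the intersection are already conducting and receive the same limiting photocurrent again, so their filaments should change little. Readout at −0.6 V forward-biases the diodes, which take much of that voltage and leave the cells well short of reset.

The map should therefore show a cross, with both bars in the low-resistance state against four high-resistance corner regions. The intersection should read about the same as the arms, rather than twice as high, because each cell records whether it was lit during either pulse. The −3 V erase should then clear the pattern for the next repeat.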